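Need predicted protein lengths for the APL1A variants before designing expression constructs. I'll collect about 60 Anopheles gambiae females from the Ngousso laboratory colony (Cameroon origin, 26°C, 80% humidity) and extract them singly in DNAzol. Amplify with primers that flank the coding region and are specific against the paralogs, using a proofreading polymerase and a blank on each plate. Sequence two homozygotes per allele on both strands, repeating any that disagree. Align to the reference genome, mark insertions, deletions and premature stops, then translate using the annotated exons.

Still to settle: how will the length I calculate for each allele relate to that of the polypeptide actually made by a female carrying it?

The sequence starts in one female's genome. Paralog-specific flanking primers capture the whole coding region, while proofreading and agreement between two homozygotes make a false stop or frameshift unlikely. Colony alleles might be unrepresentative of wild mosquitoes, but that affects only their frequency and distribution. It has no bearing on what a given allele encodes in its carrier.

The gene next becomes RNA, a step that genomic sequencing does not observe. An altered splice site could make the annotated exons wrong for one allele. This would require a change affecting splicing, most obviously at a junction visible in the alignment, and ordinary coding insertions or deletions will usually just carry through. Only an allele with a disrupted junction or start codon would call for a cDNA check. A premature stop might reduce transcript abundance, but whatever is translated should still end there, since appreciable readthrough is exceptional.

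The ribosome then makes the complete chain. APL1A enters the secretory pathway, so its signal peptide is left behind and sugars may be added. These events change the mature protein and its gel mobility without changing how many residues were translated.

The calculated length should therefore equal that of the primary polypeptide for each allele, counting from the start codon to its first in-frame stop, and it is the right basis for the constructs. The mature chain will be shorter by the signal peptide, roughly 20 to 30 residues, so any tag should go after that cleavage site or before the allele's own stop.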